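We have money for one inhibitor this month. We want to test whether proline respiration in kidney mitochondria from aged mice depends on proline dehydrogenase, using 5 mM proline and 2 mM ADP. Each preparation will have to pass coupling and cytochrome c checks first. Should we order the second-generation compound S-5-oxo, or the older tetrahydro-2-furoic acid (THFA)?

Old tissue raises fears of damaged mitochondria, but your quality checks will screen those out.

With a single inhibitor, though, you will have nothing to contradict a negative result. An ineffective compound and an uninvolved enzyme give the same trace, and being newer doesn't guarantee that a compound works in a given organ. If you bought S-5-oxo, you would probably see no drop, and might conclude that ageing kidneys oxidize proline by another route.

As it happens, S-5-oxo at 10 mM barely touches proline-driven respiration in mouse kidney mitochondria, although it inhibits liver. The difference is unexplained and the evidence comes from one laboratory, but THFA inhibits both tissues, so a failure of S-5-oxo would be no argument against the enzyme.

Order THFA. Run vehicle and 2, 5 and 10 mM on each preparation, and look for a dose-dependent decline. Leave out glutamate, malate and succinate, and hold proline at 5 mM, since raising it will weaken the inhibition.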